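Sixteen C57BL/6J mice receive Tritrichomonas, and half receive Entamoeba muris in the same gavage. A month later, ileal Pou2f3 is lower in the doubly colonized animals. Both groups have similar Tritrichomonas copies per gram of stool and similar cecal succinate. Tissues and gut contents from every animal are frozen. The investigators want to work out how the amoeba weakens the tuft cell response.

Equating stool copies with burden assumes that shedding is constant. Write stool copies as F = sB, where B is cecal burden and s is relative shedding. If B halves while s doubles, F stays unchanged. Tuft transcripts track B, which F alone cannot recover. Succinate cannot recover it either, since it can stay high, and ileal qPCR is erratic. So measure B by ribosomal DNA qPCR on cecal contents and fit Pou2f3 ~ B + group + sex. One shared line supports a burden explanation, although only by correlation. Pursue suppression or altered metabolism if a gap remains.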